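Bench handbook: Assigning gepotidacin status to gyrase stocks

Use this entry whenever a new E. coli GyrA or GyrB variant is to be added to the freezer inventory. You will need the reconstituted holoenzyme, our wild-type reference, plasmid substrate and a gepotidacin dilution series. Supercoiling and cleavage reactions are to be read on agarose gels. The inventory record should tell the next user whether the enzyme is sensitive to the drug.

1. Titrate variant and reference to saturation at the same enzyme concentration, so that their maxima are comparable.
2. Record nicked plasmid as a percentage of input, since scaling to each curve's maximum conceals lost cleavage.
3. Subtract each enzyme's drug-free reading to isolate what the drug induces.
4. Log this net plateau with IC50 and CC50, because a resistant variant can lose most of its cleavage without either midpoint rising.
5. Flag a collapsed plateau as evidence of resistance. Label the stock sensitive only when plateau and potency both remain close to the reference.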